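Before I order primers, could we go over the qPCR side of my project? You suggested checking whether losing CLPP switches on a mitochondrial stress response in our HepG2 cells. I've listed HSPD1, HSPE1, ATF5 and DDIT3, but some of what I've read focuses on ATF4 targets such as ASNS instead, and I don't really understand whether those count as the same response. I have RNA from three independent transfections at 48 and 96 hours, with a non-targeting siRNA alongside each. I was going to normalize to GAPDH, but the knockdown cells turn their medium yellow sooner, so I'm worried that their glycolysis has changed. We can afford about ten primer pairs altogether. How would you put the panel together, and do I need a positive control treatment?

I'd cover both, since they overlap but differ. ATF4 targets report the integrated stress response, which often dominates in mammalian mitochondrial stress and can occur without chaperone induction.

1. Use HSPD1, HSPE1 and LONP1 for the mitochondrial unfolded protein response.
2. Add ASNS and TRIB3 for ATF4 activity.
3. Keep ATF5 and DDIT3, which belong to both.
4. Include CLPP to confirm knockdown.
5. Replace GAPDH with TBP and RPLP0, since glycolysis may well have changed. Check their stability and use their geometric mean.

Yes, include a positive control so that a negative result is interpretable. Try 10 µM CCCP for six hours alongside vehicle for the ATF4 targets. GTPP (gamitrinib), at the same dose and time, is better for the chaperones. Compare each knockdown with its own time-matched control.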